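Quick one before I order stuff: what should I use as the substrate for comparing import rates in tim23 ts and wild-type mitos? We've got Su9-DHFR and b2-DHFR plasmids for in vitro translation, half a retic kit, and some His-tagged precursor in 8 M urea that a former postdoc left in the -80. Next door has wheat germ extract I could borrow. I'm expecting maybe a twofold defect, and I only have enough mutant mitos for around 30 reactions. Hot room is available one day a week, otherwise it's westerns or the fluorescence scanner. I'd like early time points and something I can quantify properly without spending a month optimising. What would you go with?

I'd use 35S-labelled Su9-DHFR made in your retic kit. It imports quickly, gives a clear processing shift and quantifies well enough by phosphorimaging to resolve a twofold defect. Half a kit should be plenty. Add the lysate directly, since precipitating it and dissolving it in urea can lower Su9-DHFR import, possibly by removing targeting factors.

Spend the first hot room day finding the linear range with wild-type mitochondria. Start with 25 µg mitochondria and 5% lysate per 50 µl, with 2 mM each of ATP and NADH. Preincubate both strains at 37 °C for 10 to 15 minutes to induce the phenotype, then import at 25 °C, or cooler if it's too fast.

Sample a master mix at 1, 2, 4 and 8 minutes into ice-cold buffer with valinomycin, and include a control without membrane potential. Treat with proteinase K, stop with PMSF and compare slopes. Five replicates would nearly exhaust your supply, so do three, using 15 mutant reactions and keeping the rest for repeats. Check membrane potential too, since a weaker one can mimic a translocase defect.

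The urea stock with westerns is the fallback if hot room access fails, and saturating amounts can reveal a capacity defect that tracer misses. Spin it and test it on wild type first. Save b2-DHFR for asking about inner membrane sorting, provided its sorting signal is intact, and skip the wheat germ, whose products often import poorly.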